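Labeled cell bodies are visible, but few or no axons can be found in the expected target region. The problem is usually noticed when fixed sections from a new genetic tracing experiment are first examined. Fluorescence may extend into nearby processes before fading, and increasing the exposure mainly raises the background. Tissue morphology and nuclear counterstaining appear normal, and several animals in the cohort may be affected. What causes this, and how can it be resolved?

The likeliest cause is a reporter that fills axons poorly. Soluble GFP or mCherry can make a soma bright while leaving too little signal in thin, distant axons, especially after fixation. Start by immunostaining spare sections for the reporter, including some along the expected tract, and imaging at 40x or higher.

1. If staining reveals axons, native fluorescence was simply too weak. Stain routinely, for example with chicken anti-GFP at 1:1,000 in 0.3% Triton for one or two nights at 4°C, using a far-red secondary to avoid autofluorescence. Use anti-RFP for tdTomato or mCherry. For future animals, choose a membrane-targeted reporter, adding a synaptophysin fusion if terminals matter.

2. If stained axons fade along the tract, expression was probably too brief or too low. Allow three to four weeks after AAV injection, up to six for long projections, or two to three after tamoxifen. Delay perfusing the remaining animals while you check.

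3. If signal stays near the soma even after staining, check the construct map. Nuclear, ribosomal and soma-targeting tags, such as H2B, L10a and Kv2.1, largely keep the label out of axons and call for a different reporter.

4. If a previously successful sample also looks dim when processed alongside, suspect handling. Limit postfixation in 4% paraformaldehyde to overnight at 4°C, avoid alcohol dehydration, and use an aqueous antifade mountant. Normal nuclear staining does not show that the fluorescent protein survived.

5. If axons are bright elsewhere but absent from the target, you may have the wrong section level or the wrong cells, such as a neighboring population. Compare soma positions with an atlas and examine a complete series, since axons cut transversely appear as easily missed dots. A reporter can also be bright in one cell type and barely show another that the driver captures, hiding that pathway in every animal. Unless yours is known to label the expected type, repeat with a reporter at a different locus, keeping the driver and induction the same.

If the target remains empty, inject a retrograde tracer such as cholera toxin B there and examine the source region a week later. Double-labeled somata indicate a detection problem, while tracer confined to reporter-negative cells suggests the visible population projects elsewhere. A broadly expressed nuclear reporter that reads the driver directly can then show whether the driver or your tracing reporter missed the projecting cells.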